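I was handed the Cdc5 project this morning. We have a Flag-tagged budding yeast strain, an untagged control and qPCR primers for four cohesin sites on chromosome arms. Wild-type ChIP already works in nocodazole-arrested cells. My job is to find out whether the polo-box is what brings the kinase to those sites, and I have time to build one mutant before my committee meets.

My one allele has to abolish docking in cells. H641A/K643M is tempting, but losing just the phosphate pincer should leave half or more of the signal, even though recruitment relies almost wholly on the polo-box and phosphorylatable Scc1 residues. I would end up calling docking partly dispensable.

I need to damage the peptide-binding cleft, tryptophan included, so I'll build W517F/V518A/L530A. W517F/H641A/K643M would also serve. Since my choice cannot sustain growth, I'll cover it with repressible wild-type CDC5, switched off before G1 release, and blot to check that the mutant is normally abundant.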